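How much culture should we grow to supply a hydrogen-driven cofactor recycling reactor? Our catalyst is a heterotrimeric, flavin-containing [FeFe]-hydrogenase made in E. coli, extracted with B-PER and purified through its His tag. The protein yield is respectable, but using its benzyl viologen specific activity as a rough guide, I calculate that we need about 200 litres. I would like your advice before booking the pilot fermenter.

Your estimate rests on B-PER-extracted enzyme. Such complexes can purify after detergent lysis yet be tens of times less active, which would inflate your volume accordingly. Before booking, sonicate a chilled pellet with 1 mM DTT and 2 mM FMN. Argon flushing and nitrogen-saturated buffers can provide enough oxygen protection. Sensitivity varies between enzymes, so purify and reassay yours, also comparing buffers with and without fresh dithionite if the resin allows. Then size the culture from the best preparation's yield and its rate with your actual cofactor, which dye assays cannot establish.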